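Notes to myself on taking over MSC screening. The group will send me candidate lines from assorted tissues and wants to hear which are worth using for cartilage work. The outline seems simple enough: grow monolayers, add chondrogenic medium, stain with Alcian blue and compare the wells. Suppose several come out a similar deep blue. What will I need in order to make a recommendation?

I will need to see what they build in 3D. Equally blue monolayers can come from very unequal cartilage producers. In horses, cord matrix MSCs stain inside the cells and make little cartilage matrix in 3D, whereas cord blood MSCs stain outside and make a great deal. For other tissues and species the question is open, so I will regard a blue well as unconfirmed evidence.

My scoring sheet gets a column for stain location, filled in at 20× with phase contrast. Location has yet to prove itself as a screen, so it will not eliminate anyone's line.

I must also order 5 × 2 mm type I/III collagen sponges. Each takes 500,000 cells in 20 µl, then 1 hour at 37 °C, then 28 days at 21% oxygen in incomplete chondrogenic medium with 50 ng/ml BMP-2 and 10 ng/ml TGF-β1. Controls go without growth factors.

I will tell the group to allow those four weeks, and recommend the lines whose sponges are richest in safranin O staining and type II collagen.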